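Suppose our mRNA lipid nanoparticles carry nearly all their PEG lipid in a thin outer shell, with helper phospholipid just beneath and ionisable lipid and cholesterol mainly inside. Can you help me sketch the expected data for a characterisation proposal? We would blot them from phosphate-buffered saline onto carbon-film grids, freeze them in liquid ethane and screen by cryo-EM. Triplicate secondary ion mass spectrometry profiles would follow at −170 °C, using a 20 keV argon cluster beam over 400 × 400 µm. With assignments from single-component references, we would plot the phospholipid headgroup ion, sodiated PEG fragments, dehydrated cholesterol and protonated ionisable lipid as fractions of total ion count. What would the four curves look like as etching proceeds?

The straightforward sketch has PEG highest at the start and falling quickly, the phospholipid headgroup peaking just afterwards, and cholesterol and ionisable lipid rising together to a broad, later maximum. Blotting leaves a thin film with many particle tops near the surface, so this order can survive averaging over the large etched area.

Could the sodiated PEG curve simply be tracking buffer salt? That would require sodium availability to control the signal more than PEG abundance does. PBS supplies roughly 150 mM sodium, plunge freezing limits its redistribution, and the hydrated PEG chains are bathed in it and bind it readily. Sodium may be scarcer in the cores, but your model puts almost no PEG there to be missed. Salt could alter the curve's height without changing the order.

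The straightforward sketch therefore holds. Draw overlapping curves, since curvature and beam mixing blur the layers and give PEG a tail, and label them as relative ion signals: PEG first, phospholipid next, then cholesterol and ionisable lipid together.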